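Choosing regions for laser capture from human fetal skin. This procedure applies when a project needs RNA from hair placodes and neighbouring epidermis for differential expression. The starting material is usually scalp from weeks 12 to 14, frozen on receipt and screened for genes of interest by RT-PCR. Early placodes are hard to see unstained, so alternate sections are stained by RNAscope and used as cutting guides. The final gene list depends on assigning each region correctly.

Most people reach first for DKK4, which outlines mouse placodes clearly. In uncultured human skin it will probably leave the guide blank, so placodes could end up in the epidermal tube.

1. Draw outlines from EDAR, FGF20 or SHH. These mark human placodes and confirm that RNA is preserved.
2. Accept outlined placodes that lack DKK4. This is expected even with other WNT targets present and a positive RT-PCR, which requires very little template.
3. Before reporting that negative, incubate spare fresh skin on filters for about 20 hours at 37°C in DMEM containing 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Include a vehicle control. Induction gives the human probe something to detect.
4. Enter "below detection" if stimulated tissue stains while native placodes do not. If neither stains, check the probe and ligands, because the assay remains unproven.
5. Capture only from uncultured tissue, since even vehicle culture weakly induces DKK4.
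6. Review raw DKK4 counts in your libraries. Existing evidence is slim and allows for trace expression.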